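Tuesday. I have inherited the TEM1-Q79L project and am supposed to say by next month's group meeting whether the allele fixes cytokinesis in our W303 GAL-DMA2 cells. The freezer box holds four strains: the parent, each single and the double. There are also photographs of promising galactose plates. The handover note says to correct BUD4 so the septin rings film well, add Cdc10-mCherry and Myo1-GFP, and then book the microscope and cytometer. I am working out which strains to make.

Correcting BUD4 could change my answer. I expect this suppressor to restore septin clearance and growth with either allele, but division only with the native truncation. Using only corrected strains would undersell it, and mixing their movies with uncorrected cytometry would oversell it. So I'll tag all four genotypes with each allele, keeping the truncation itself, with no deletion. All eight get spots and cytometry. I'll film the corrected four plus the native GAL-DMA2 pair, confirm the defect in both backgrounds, and report clearance, constriction, 1C return and growth separately for each allele.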